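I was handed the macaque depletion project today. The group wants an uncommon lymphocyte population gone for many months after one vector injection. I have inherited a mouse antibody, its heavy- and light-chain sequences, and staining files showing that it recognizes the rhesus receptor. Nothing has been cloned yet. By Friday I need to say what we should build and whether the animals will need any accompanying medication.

My instinct is to graft the binding loops onto rhesus frameworks and add an immunosuppressant. But where does that instinct come from? It comes from HIV antibodies being cleared by anti-drug responses, and those are extraordinarily mutated. I could lose affinity and perturb my lymphocytes to solve a problem I may not have.

I'll align our clone to mouse germline first. Unless it is heavily mutated too, I have good reason to try the variable domains as they are. They will go on tagged rhesus IgG1-LS, in a cassette carrying three miR-142 target sites. After checking expression, allotype binding and AAV9 seronegativity, I'll pilot AAV9 at 3 × 10^12 genome copies/kg, spread over six intramuscular sites, with no immunosuppression.

I mustn't panic over a small anti-drug bump around week seven. What would change my mind is that response growing while serum antibody plunges and the cells come back. I also can't promise success, since the precedent is narrow. On Friday I'll propose a long pilot in our own uninfected animals.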